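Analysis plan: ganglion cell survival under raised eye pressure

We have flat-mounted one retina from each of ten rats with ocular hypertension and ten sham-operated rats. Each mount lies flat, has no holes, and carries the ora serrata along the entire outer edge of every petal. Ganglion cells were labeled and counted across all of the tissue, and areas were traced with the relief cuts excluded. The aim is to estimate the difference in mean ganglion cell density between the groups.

A whole-mount density averages the crowded central retina with whatever sparse periphery survives dissection. When mounts lose different amounts of edge, the trimmed ones gain apparent density and lose total cells, and comparison must be confined to a disc-aligned region they all share.

Here the ora serrata is present throughout, so every outline already encloses the same anatomy, the entire retina. We will therefore divide each count by its own mount's area, compare groups with Welch's t-test using one value per rat, and report the difference with its 95% confidence interval.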